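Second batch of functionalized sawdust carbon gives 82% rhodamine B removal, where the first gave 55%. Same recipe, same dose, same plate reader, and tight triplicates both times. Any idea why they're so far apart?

My best bet is that the carbons really differ, through washing, air leaking into the furnace, or particle size. Tight triplicates only show that each assay was consistent. Residual acid or base is especially worth checking, since rhodamine B changes charge around pH 4.

Run both batches together with fresh dye, fresh standards and carbon-only blanks, and measure final pH. If the gap vanishes, suspect the earlier stock, calibration or contact time. If it persists, wash both to constant pH, dry, sieve alike and retest in buffer. If you functionalized with nitric acid, also scan the supernatants against standards, since brown leachate may bind dye. A shifted peak makes the percentage unreliable even after blank subtraction.

A gap surviving that points to porosity or surface chemistry, so compare yields and BET areas. If batch one is gone, make a third to see which result is typical.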